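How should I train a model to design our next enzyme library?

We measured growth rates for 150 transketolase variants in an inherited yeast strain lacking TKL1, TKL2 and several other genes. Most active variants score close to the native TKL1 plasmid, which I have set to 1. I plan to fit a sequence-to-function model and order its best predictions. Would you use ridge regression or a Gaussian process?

Hold off training until you know that TKL1 restores your host to something approaching wild-type growth. A background defect could flatten good and mediocre variants to one score, leaving either model to learn noise among them. Setting TKL1 to 1 conceals this.

Measure exponential ln(OD) slopes for the unedited parent, the TKL1 rescue and the empty-vector host in your screening medium. If rescue divided by parent is far below 1, beyond plausible plasmid or expression effects, recreate just the necessary deletions with Cas9 in healthy yeast. Verify recovery, then collect all 150 training values again.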